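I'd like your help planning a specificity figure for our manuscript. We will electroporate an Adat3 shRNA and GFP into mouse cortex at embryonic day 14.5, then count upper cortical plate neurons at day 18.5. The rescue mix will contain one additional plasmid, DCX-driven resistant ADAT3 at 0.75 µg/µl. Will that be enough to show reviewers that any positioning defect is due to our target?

Your rescue mix has no ADAT2. In these neurons, ADAT3 alone leaves the on-target defect uncorrected, so reviewers could wrongly blame your shRNA. If scarce ADAT2 is the obstacle, as seems likely, extra ADAT3 would simply lack a partner. Adding active ADAT2 restores positioning, and your ADAT3 concentration is a suitable starting point for titrating the pair. Put ADAT2 under a neuronal promoter, and show each subunit separately and both together beside the knockdown and non-targeting controls. Base your specificity claim on the group that receives both.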